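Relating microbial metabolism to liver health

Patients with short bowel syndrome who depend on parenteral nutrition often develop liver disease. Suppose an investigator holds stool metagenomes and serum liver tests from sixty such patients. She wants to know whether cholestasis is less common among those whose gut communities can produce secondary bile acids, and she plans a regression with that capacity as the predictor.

Most analysts would begin by summing bai hits. That puts nonproducers among the producers and distorts the regression, because baiA, baiB, baiCD, baiF and baiH may all be detected despite negligible secondary bile acids. Define the predictor by baiE instead. Detection of baiG or baiI adds confidence, although production can occur without them. Search against varied producers, especially uncultured Oscillospiraceae, since a narrow panel creates false negatives and permissive matching recruits baiE-like genes outside intact operons. These markers lack independent validation, so compare some assignments with fecal bile acids before fitting the model.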